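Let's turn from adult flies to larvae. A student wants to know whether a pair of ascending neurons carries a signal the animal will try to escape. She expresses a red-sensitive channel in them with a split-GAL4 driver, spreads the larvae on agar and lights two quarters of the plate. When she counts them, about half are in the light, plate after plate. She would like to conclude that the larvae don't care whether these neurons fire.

Her conclusion assumes that the larvae would otherwise have divided evenly. In adults, that assumption can fail. Animals carrying an empty split-GAL4 driver and the effector can be drawn to red light, even when their empty conventional GAL4 counterparts are not. The evidence is narrow, and it doesn't tell us what larvae do. She has to find out on her own plates.

So she crosses the stock with both empty hemidrivers to her effector stock, raises those larvae on the same retinal food, and alternates control and experimental plates under the same lamp. Each plate gets one score: larvae in the light minus larvae in the dark, divided by the total. She then subtracts the control mean from the experimental mean and puts a confidence interval on the difference, counting plates as replicates.

Imagine the controls score +0.25. Her zero now becomes an effect of −0.25, enough avoidance to cancel an attraction. Would switching the lit quarters have revealed that? No, because animals that like light simply follow it.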